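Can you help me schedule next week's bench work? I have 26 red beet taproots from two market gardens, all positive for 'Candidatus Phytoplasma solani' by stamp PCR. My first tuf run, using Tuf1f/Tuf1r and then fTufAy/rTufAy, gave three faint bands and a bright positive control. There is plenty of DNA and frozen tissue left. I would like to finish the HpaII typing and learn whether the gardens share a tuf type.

Most people would repeat the PCR or extract fresh DNA, but I would change primers first. The standard set can fail in about half of infected sugar beets and may do worse in red beets, while a semi-nested alternative recovers most such samples.

Begin with an annealing gradient on your positive control for fusAF1/tufBR1 and fusAF2/tufBR1. Then amplify all 26 original extracts, including the faint three, with fusAF1/tufBR1. Carry that product into fusAF2/tufBR1, trying 1 µL of a 1:30 dilution per 25 µL reaction.

Next, split each product between HpaII at 37°C and TaiI at 65°C. Without TaiI, a tuf-d garden and a tuf-b garden would look identical. Compare the fragments on 8% polyacrylamide with tuf-a, tuf-b and tuf-d references amplified with the new primers, and confirm representatives from both gardens by sequencing. Keep any remaining failures as partial genotypes.

The reason for these failures is unknown, and evidence in red beet is sparse, so record how many you recover. Dilution or cleanup remains worth trying on stubborn extracts.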